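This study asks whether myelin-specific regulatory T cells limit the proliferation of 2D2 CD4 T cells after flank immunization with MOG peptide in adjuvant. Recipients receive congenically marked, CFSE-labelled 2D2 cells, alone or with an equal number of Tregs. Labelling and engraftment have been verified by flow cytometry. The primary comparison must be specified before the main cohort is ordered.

Suppression will be judged jointly from absolute responder counts and CFSE profiles in draining nodes, spleen and central nervous system. Five mice per arm will be harvested on each of days 3, 4 and 5. No single harvest will decide the outcome, because Tregs may detain divided responders, inflating both node counts and apparent division. We will require less dilution and lower counts across sites, with unchanged apoptosis. An excess confined to nodes will suggest retention. Because evidence outside infection is lacking, a responder-only pilot will confirm or shift the window.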